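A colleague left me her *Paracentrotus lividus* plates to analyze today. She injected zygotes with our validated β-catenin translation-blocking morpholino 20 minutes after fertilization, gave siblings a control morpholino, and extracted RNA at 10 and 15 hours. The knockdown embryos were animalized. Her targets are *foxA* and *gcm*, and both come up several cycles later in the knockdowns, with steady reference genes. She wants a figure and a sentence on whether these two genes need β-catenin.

Numbers like these come from embryos that translate β-catenin from fertilization until the morpholino arrives, then carry on with whatever they have made. Her measurements therefore show what about 20 minutes of production can support.

That would mislead me for a gene satisfied by so short a supply. Skeletogenic genes such as *alx1* and *tbr* stay near control levels after this treatment, and exposing their dependence takes a block before fertilization.

Her targets, though, are *foxA* and *gcm*. Endoderm and non-skeletogenic mesoderm need hours of production, so her block came in good time, and both transcripts fell. Leftover protein has hidden nothing she is asking about. I see no reason to repeat the injections.

I will do the ordinary analysis. For each sample, ΔCt is target Ct minus reference Ct. Subtracting the sibling control's ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt), assuming near-doubling per cycle. I will plot each time point separately and mark the twofold threshold. Her sentence can say that normal expression of both genes requires β-catenin.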